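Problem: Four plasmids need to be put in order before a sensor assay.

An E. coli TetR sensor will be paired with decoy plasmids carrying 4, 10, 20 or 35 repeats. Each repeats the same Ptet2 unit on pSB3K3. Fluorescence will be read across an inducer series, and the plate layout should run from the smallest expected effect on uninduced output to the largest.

The usual approach is to rank decoys by counting sites, which misleads when the designs differ: bare TetR operators change output more than the same number within intact promoters. Here, all four plasmids share one repeat unit and one backbone, so counting gives a fair order.

Multiply repeats by operators per repeat and plasmid copy number to estimate sites per cell. Expect leak to rise and fold induction to fall as that number grows. Lay out the plate with the empty backbone first, followed by 4, 10, 20 and 35 repeats.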